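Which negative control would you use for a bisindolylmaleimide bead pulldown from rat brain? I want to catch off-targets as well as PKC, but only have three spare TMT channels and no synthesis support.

Use the same beads with lysate preincubated with free bisindolylmaleimide, and spend all three channels on replicates of that. Competition reveals both PKC and off-targets, because specific binders drop while bead background stays put, and it needs no synthesis. I'm assuming your existing channels include matching uncompeted pulldowns.

Ideally, compete with the compound that is on the beads. If you don't have it, buy bisindolylmaleimide I (GF109203X), accepting that you may miss proteins specific to your analogue. Split each of three lysates into a pair, with about 2 to 5 mg protein per pulldown. Add 20 µM competitor or matched DMSO, at no more than 1%, for 45 minutes at 4 °C, then add beads for an hour with the competitor still present. Weak binders may need 50 to 100 µM, provided it stays dissolved. Keep detergent and calcium conditions identical, since calcium moves conventional PKCs onto membranes.

Before labeling, blot a small pilot for PKCα or PKCγ and for GSK3β, a known off-target of this class. Both should drop clearly. If they don't, use fewer beads or more competitor, because densely coupled beads can outcompete free drug.

I wouldn't use bisindolylmaleimide V as the main control. It is inactive against PKC but may share the off-targets you want, so it is more useful later, as a soluble competitor to identify scaffold binders. Blocked blank beads are worth a gel lane if background is heavy, but they can't distinguish specific binding from sticking to a hydrophobic ligand. If your three channels must also cover the uncompeted sample, run DMSO, 2 µM and 20 µM as a screen and confirm hits by blot.

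For analysis, normalize on the uncompeted background and look for consistent drops of about twofold. Use SPS-MS3 if available, since ratio compression hides partial competition. Partners of PKC will drop too, so retest interesting hits against an unrelated PKC inhibitor chemotype before calling them direct targets. If BRD2, BRD3 and BRD4 turn up, they may be binding the ligand directly through their bromodomains, which you can check by competing with the BET inhibitor JQ1.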